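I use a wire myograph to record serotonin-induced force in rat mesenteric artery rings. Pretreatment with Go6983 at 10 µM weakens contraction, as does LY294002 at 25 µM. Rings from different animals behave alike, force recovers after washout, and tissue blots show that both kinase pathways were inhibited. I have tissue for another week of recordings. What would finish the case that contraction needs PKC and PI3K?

Spend that week on independent perturbations. Both compounds reportedly affect L-type calcium channels, which support arterial contraction, so one shared action could weaken force despite convincing repeats, washouts and blots.

First test an unrelated PKC inhibitor and fresh wortmannin, near 100 nM because higher doses inhibit myosin light-chain kinase. Normal contraction despite confirmed kinase suppression suggests the original hit was off-target. Then titrate nifedipine and diltiazem separately, and measure whether your original drugs reduce calcium entry. Try PMA alone, which tests only sufficiency. Claim each kinase only if its unrelated inhibitors agree.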